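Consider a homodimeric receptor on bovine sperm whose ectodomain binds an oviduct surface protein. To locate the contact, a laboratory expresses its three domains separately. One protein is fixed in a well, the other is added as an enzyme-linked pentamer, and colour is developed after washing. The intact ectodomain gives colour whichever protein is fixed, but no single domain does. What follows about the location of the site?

The receptor is a dimer, and splitting it may disrupt pairing that pentamers need not restore. Colour requires a site, a competent arrangement and survival through washing. A blank therefore cannot establish that the site is missing.

Surface plasmon resonance needs no washes and might let captured fragments pair, although neither explanation is proven. Hence, before engineering dimers, immobilise every negative domain and the intact ectodomain equimolarly, and titrate monomeric partner at concentrations C. Fit reference-subtracted plateaus to R = Rmax × C / (KD + C). Specific saturation with near-intact KD locates the main site.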